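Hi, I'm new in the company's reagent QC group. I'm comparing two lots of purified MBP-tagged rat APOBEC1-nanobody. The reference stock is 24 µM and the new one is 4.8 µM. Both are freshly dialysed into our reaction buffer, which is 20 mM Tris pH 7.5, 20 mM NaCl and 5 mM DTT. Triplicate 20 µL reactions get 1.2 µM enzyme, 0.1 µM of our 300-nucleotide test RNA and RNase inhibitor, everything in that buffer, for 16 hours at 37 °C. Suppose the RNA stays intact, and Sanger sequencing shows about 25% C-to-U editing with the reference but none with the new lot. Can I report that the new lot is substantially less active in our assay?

The first thing we should look at is the fivefold difference in stock concentration, because it means we add 1 µL of reference but 5 µL of the new lot. A quarter of the reaction coming from an enzyme stock could easily carry enough salt or glycerol to suppress editing. Here, though, both lots are freshly dialysed into the reaction buffer, and everything else is in that buffer too. The larger addition just replaces buffer with the same buffer, so equalising the volumes would gain us nothing.

Could we have lost the signal some other way? A contaminating nuclease might destroy the substrate, but the RNA stays intact. A faulty RNA batch, reverse transcription or sequencing step should also have affected the reference, which gives clear editing. A missed addition could explain one blank tube, but hardly three convincingly.

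We should also ask how much a flat Sanger trace can hide. Editing of a few percent can disappear into the baseline, so we cannot call the lot completely inactive. Still, 25% is well above that floor. And if the reference reached a plateau during the 16 hours, the endpoint would understate its advantage. With enzyme nominally in twelvefold excess over RNA, a modest error in protein measurement is also an unlikely route from clear editing to none.

The new lot might be misfolded, aggregated or carrying bound bacterial RNA. Those would be reasons why it performs poorly, however, and would leave the comparison valid, since our claim concerns this material in this assay.

Yes, we can report with good confidence that the new lot is substantially less active in our assay. State that, at 1.2 µM enzyme for 16 hours at 37 °C, triplicate reactions gave about 25% editing with the reference and no editing detectable by Sanger sequencing with the new lot.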